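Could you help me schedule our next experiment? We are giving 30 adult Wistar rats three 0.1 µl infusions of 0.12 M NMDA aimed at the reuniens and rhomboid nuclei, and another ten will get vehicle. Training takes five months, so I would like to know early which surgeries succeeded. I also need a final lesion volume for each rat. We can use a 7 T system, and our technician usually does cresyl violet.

Collect T2 scans an hour after infusing. The bright area is already distinct and at peak size, so rats resembling your nearly blank vehicle controls are probable failures. Use it only for screening, as it exaggerates damage about five times.

Ask your technician for NeuN, and calculate volume as total neuron-free area times the distance between sampled sections. Glia blur cresyl violet borders, roughly halving low-magnification estimates, and your long survival worsens that.

Not every lab finds the same, so test your scan cutoff and both stains on a few animals first.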